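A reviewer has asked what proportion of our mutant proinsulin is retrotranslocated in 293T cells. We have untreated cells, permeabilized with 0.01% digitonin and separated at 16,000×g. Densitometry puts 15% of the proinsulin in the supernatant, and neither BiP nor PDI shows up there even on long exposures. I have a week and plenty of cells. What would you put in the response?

A quick reply of "15% is retrotranslocated" would count proinsulin inside transport vesicles as cytosolic. Those vesicles stay in your supernatant even when BiP and PDI pellet completely. They might supply a small part of the band or all of it, and the evidence is too thin to predict which.

Use the week to repeat the extraction, then spin the supernatant at 100,000×g for 30 minutes at 4°C. Blot both pellets and both supernatants. The cleared sample should keep Hsp90 and lose the vesicle marker ERGIC-53. Incubate each supernatant with 0.3 mg/ml trypsin for one hour at 4°C. Free proinsulin should vanish, and a parallel tube with Triton X-100 will show whether any surviving material is digestible.

Give the reviewer final supernatant / (final supernatant + both pellets), adjusted for cell equivalents. Call this the soluble cytosolic fraction, and support prior ER entry with evidence of signal peptide cleavage. If you cannot do the extra spin or digestion, present 15% only as an upper bound on the free proinsulin extracted.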